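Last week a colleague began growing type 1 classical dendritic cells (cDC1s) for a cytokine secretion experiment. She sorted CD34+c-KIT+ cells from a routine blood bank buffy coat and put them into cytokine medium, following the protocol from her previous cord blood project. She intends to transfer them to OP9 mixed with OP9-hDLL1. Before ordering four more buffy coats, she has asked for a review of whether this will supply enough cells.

Skip pre-expansion for the next donors, and replace parental OP9 with human bone marrow mesenchymal stromal cells (MSCs). Routine buffy coats contain non-mobilized adult progenitors, which may not multiply in cytokines alone and can grow poorly on purely mouse stroma. MSCs probably support growth, while OP9-hDLL1 supplies the Notch signal.

Irradiate MSCs at 16 Gy and OP9-hDLL1 at 30 Gy, and seed 2,250 and 750 respectively per round-bottom 96-well plate well. Next day, rinse gently and add 1,000 progenitors. Use supplemented IMDM with 10% fetal calf serum, 100 ng/mL FLT3L, 5 ng/mL each of SCF, TPO and GM-CSF, 1 ng/mL IL-7 and 0.5 ng/mL M-CSF. Renew half the medium and cytokines every six to seven days, and harvest on days 14 to 21.

She can expect about a hundredfold expansion, roughly tenfold more live cells than on OP9/OP9-hDLL1, and a larger cDC1-like share. She should sort these before measuring secretion. The support comes from one laboratory and others' experience is mixed, so she should try both feeder mixtures on one donor first.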